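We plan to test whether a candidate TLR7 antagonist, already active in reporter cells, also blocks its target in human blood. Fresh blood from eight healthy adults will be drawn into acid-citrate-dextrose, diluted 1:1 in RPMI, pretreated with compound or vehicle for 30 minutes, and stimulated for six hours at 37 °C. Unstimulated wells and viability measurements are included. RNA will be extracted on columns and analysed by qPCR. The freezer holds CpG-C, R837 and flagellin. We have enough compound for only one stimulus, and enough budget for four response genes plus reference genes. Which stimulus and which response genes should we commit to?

Of your three stimuli, CpG-C acts through TLR9 and flagellin through TLR5, so only R837 engages the target. The question is whether its signal will survive the route from blood tube to qPCR plate.

The blood first meets citrate, which lowers free calcium and pH. Dilution in RPMI restores some buffering, and TLR7 signalling does not depend on extracellular calcium the way clotting does, so I would not change anticoagulant. Your compound may then bind plasma proteins or partition into red cells, but any resulting loss of potency is part of what you want to learn.

R837 must next reach endosomes, chiefly in the rare plasmacytoid dendritic cells, which respond by making type I interferon. It is a fairly weak agonist in blood, so TNF and IL6 may barely rise, and its inflammatory effects at high doses can bypass TLR7. The secreted interferon, however, spreads to far more numerous leukocytes and switches on their interferon-stimulated genes. Six hours should allow that amplification. A downstream inhibitor would suppress these genes too, so inhibition will support blockade alongside your reporter data without proving selectivity. Your viability measurements address gross toxicity.

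At extraction, the columns will collect abundant globin RNA, which matters little for targeted qPCR, and usually some genomic DNA. That matters for the tempting direct readouts, because IFNA genes and IFNB1 lack introns. Their primers cannot distinguish cDNA from DNA contributed by every leukocyte, and with so few cells making the transcripts, that background could mask both induction and inhibition. Abundant, spliced interferon-stimulated transcripts avoid the problem.

I would commit to R837 with MX1, IFIT1, ISG15 and RSAD2, comparing compound with vehicle within each donor. Use assays that span exon junctions, and first titrate R837 in this same diluted blood without compound, so you can choose a clearly active but submaximal dose. I am sure of the stimulus and fairly confident that these genes will give a usable response, though its size will probably vary considerably among your eight donors.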